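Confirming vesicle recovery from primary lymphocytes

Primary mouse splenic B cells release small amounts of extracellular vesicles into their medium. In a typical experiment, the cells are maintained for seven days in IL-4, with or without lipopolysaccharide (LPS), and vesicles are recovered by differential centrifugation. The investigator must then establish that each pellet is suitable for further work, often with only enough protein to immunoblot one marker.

The customary first choice is CD63, a familiar vesicle marker, or CD81, a familiar B-cell protein. Either can wrongly disqualify a pellet, because the tetraspanin profile seen on a blot follows the stimulus. Vesicles from IL-4 alone display CD9 consistently, but neither of the others. LPS brings strong CD81, while strong CD63 accompanies LPS and IL-4 together. Thus CD9 should be used for IL-4-only cultures and any comparison that includes them.

Separate about 10 µg of unreduced vesicle protein beside lysate and a processed medium blank, which reveals serum-derived CD9. Confirm loading with Ponceau and split the membrane near 50 kDa. An acceptable pellet shows CD9 at 22–27 kDa above the blank and lacks calnexin at about 90 kDa, although the lysate must contain it.

These patterns are qualitative and not widely confirmed, and an undetected protein may still be present in small amounts. Verify the antibody on a pilot from each group, and compare all three tetraspanins afresh when the species, animal age, stimulus or culture period differs.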